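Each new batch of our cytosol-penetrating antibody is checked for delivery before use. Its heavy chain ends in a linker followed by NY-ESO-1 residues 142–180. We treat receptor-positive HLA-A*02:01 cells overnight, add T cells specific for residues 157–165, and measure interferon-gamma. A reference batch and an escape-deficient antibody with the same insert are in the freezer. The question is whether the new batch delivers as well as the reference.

Presentation can overstate delivery when a fusion stops at the epitope's last residue, because that finished end can load surface MHC-I from the medium. Here the epitope ends at 165 and the insert continues to 180. Those 15 native residues block external loading and are within the length range suited to processing. Use the construct as it is and run the ordinary batch comparison.

1. Treat cells with matched dilutions of both batches, spanning 0.2–1 µM, for 18 hours at 37 °C. Using several doses helps reveal a saturated response that could hide a weak batch.
2. Include untreated cells and the escape-deficient antibody, which establish the baseline.
3. Pulse separate wells with minimal peptide to confirm that the T cells are responsive.
4. Wash, add equal numbers of T cells, and measure interferon-gamma on one plate, so that handling is the same for both batches.
5. Compare the curves as measures of relative cytosolic delivery. Accept the new batch if the controls behave and it matches the reference within normal assay variation.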